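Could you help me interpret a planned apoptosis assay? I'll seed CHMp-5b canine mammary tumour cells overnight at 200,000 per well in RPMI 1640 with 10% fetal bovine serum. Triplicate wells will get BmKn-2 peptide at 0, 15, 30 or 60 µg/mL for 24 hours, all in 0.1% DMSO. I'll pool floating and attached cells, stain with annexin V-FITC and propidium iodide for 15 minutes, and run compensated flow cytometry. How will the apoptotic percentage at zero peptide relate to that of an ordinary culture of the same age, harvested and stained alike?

A cell in the zero-peptide well attaches overnight, spreads and resumes cycling in serum-rich medium. At dosing it meets a brief dip in temperature and 0.1% DMSO, about 14 mM. The solvent crosses its membrane within minutes, so the small osmotic imbalance quickly disappears. For the next 24 hours it has the same nutrients, survival factors and anchorage as a cell in an ordinary culture.

Could that day in DMSO push it towards apoptosis? DMSO can disturb membranes and mitochondria, but appreciable killing of tumour lines over one day generally takes concentrations of roughly 1% or more, often several percent. Subtle changes in gene expression are possible at 0.1%, but to move this baseline the solvent would have to make an extra few cells in every hundred expose phosphatidylserine. That would require unusual sensitivity, and nothing given suggests it. The peptide wells also contain the same amount of solvent, so its own small contribution is shared across the dose series.

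The cell's roughest minutes come at harvest, when it is detached, spun, resuspended in calcium-containing buffer and left to stain. Some cells will be injured and bind annexin V or admit propidium iodide, which can add a few percentage points to the apparent death. However, the ordinary culture undergoes the same handling, and pooling the floating cells recovers spontaneous deaths from both. With similarly prompt acquisition, a typical cell from either well reaches the laser still viable, and harvesting creates no systematic gap between them.

The apoptotic percentage at zero peptide should therefore be essentially the same as that of the ordinary culture, within normal well-to-well variation. Both should be low but above zero, roughly a few percent to 10% for a healthy, gently harvested line. The vehicle wells are a sound baseline for judging BmKn-2 at 15, 30 and 60 µg/mL.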